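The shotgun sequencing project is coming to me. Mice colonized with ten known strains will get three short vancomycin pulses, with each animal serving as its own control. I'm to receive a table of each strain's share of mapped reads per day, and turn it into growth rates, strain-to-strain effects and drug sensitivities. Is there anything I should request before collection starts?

Yes, I should request cell counts per gram. Mapped-read shares are still proportions, and fitting Lotka-Volterra equations to their log-ratios assumes a fixed total. If the pulses send that total up and down sharply, I could get serviceable interactions and drug effects alongside growth rates unrelated to an absolute fit's. A lone dataset from antibiotic-dosed mice is a narrow basis for that expectation, but counts will let me test it.

I'll calculate s = count / mean count and fit two ridge models, one to log-ratios against the steadiest ever-present strain and one to shares times s. Then I'll subtract that strain's parameters from the others in the absolute fit and correlate the two sets, one parameter class at a time. I'll also rerun with animals left out and different growth and interaction penalties, watching for changes in sign or rank.

As a rough guide, var(s) near or above 1 puts the log-ratio growth rates off limits. At any value, I'll hand over only estimates that survive the reruns and agree between models.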